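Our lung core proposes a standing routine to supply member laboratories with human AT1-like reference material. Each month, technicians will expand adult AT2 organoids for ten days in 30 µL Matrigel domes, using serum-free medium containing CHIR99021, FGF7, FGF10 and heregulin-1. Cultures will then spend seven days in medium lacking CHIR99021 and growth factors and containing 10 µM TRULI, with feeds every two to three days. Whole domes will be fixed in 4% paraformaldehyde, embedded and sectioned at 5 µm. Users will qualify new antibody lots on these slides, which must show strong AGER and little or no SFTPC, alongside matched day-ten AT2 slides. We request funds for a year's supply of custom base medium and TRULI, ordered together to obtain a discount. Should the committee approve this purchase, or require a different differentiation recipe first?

I'll start with the cells at day ten. CHIR99021 and the growth factors should have maintained an expanding AT2 population, which suits the SFTPC-positive comparison slides. At the switch, some of those factors will linger in the gel. Could that hold the cells in the AT2 state? A 30 µL dome is small, and repeated feeds over seven days should dilute the carryover well.

Next, TRULI has to reach the cells and stay active. It is a small, cell-permeable molecule, replenished at each feed, so I see no reason to expect an untreated core. By inhibiting LATS kinases it drives nuclear YAP and TAZ, which promote the AT1 programme, while withdrawing Wnt and FGF support removes the signals sustaining SFTPC. Both changes push in the required direction.

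What else could the cells become? Adult human AT2 cells can drift towards basal or transitional states, and YAP can drive proliferation. But expansion is short, there is no mesenchyme to encourage basal conversion, and mitogens are withdrawn. The cells may fall short of fully flattened, mature AT1 cells, yet antibody qualification only requires the right antigen contrast. Existing SFTPC protein also has a week to be processed, secreted or degraded, and the specification tolerates a little. I see nothing that adding serum or changing the recipe would usefully fix.

At fixation, paraformaldehyde can soften Matrigel, but retaining the organoids is routine embedding work. Both antigens are detectable in fixed sections, and sectioning exposes them whichever way the cells face. That leaves storage. TRULI keeps well as frozen aliquots, whereas a custom liquid medium may not last a year.

I would approve the purchase with the recipe unchanged, provided the medium's shelf life or delivery schedule covers all twelve months. I am fairly confident it will give strong AGER with little SFTPC.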